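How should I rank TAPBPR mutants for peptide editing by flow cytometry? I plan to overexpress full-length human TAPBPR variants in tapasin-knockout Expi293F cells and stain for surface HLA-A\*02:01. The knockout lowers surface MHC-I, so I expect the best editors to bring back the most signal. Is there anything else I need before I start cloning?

Change the construct first. Overexpressed intracellular TAPBPR restores surface MHC-I in these cells even when it carries TN6, the mutation that disrupts binding to folded MHC-I. An editing-defective variant could therefore rank well in your assay.

Make your mutations in a chimera that joins the TAPBPR luminal domain to the HLA-G transmembrane domain. It reaches the cell surface, and in this format wild type rescues while TN6 does not.

Transfect the variants alongside empty vector, wild-type chimera and TN6 chimera, and stain 24 hours later. Score each as (mutant − vector)/(wild type − vector), which sets wild type at one and should leave TN6 near zero. Measure total and surface TAPBPR too, since a poorly expressed variant can look inactive.

Rescue is still an indirect readout, so purify the ectodomains of your hits and follow fluorescent peptide loading by polarization. Fit a single exponential at each TAPBPR concentration and plot apparent rate against concentration. Call a variant a better editor when its slope is steeper than that of wild type.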